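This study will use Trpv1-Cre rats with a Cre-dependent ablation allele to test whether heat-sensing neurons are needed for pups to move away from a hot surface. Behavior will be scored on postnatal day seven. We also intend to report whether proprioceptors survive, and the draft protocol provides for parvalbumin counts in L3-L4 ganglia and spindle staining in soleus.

The survival analysis will include the trunk. In mice, Trpv1-Cre recombines in some proprioceptors that selectively innervate back muscles and contact median motor column neurons. Their subtype accounts for roughly a tenth of L3-L4 proprioceptors, so losing them could leave both drafted measures looking normal. Whether the rat driver behaves alike is unproven, and the mouse pattern will serve as our starting point.

We will first cross the driver to a fluorescent reporter. On day seven, we will score labeled parvalbumin neurons in thoracic and lumbar ganglia, and labeled VGLUT1 boutons on ChAT-positive neurons in the median and lateral columns.

If proprioceptors are labeled, our initial comparison of ablated pups with littermates will cover erector spinae sensory endings, boutons per median column neuron and T6-T9 parvalbumin counts, together with the limb measures. Each animal will contribute one value per measure. Thoracic totals may miss a small loss, so they will not override a deficit in endings or boutons.

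We will report general sparing only if the trunk evidence supports it. Normal limb results alone will be reported as limb sparing.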